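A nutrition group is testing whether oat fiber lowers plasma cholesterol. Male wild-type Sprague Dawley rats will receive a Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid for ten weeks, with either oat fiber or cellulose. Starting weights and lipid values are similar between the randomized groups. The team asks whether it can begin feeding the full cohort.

Question 1: What is the usual approach, and when does it fail?

Investigators start everyone on this diet together. In ApoE knockout rats, that can suddenly kill them all within two weeks, apparently through lung edema. Knockouts need chow or milder feed piloted for survival.

Question 2: Does that apply here?

No. These wild-type animals clear lipoproteins normally and tolerate the formula for months.

Question 3: What should the team do?

It should start as planned and compare final cholesterol between groups. Laboratories' results are inconsistent, so it should confirm tolerance through routine health checks.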